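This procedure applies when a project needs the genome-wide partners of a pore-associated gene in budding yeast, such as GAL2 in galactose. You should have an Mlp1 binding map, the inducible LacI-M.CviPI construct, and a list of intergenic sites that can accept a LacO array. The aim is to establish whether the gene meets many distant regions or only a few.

A quick map from the nearest site could wrongly make the gene look isolated. Arrays within about 3 kb of a pore anchor detect several-fold to over tenfold fewer distant partners, probably through restricted movement, even when local labeling is strong.

1. Insert 256 repeats 7–9 kb from the nearest Mlp1 peak, checking both sides, to give the enzyme reach. This range is provisional, so try a second site if possible.
2. Induce weakly for about two hours, tuning the dose for maximal local signal over an enzyme-only strain, which measures background.
3. Sequence immunoprecipitated methylated DNA and score each nucleosome-depleted region, because binning dilutes signal.
4. Require log2 fold change above 0.7 and adjusted P below 0.05. Exclude sites within 30 kb of the array, which are local.
5. Check Mlp1 enrichment and loss in mlp1 mlp2 cells to test pore involvement. Confirm pairs by targeted 3C.
6. Record the anchor distance, since counts are comparable only at similar spacing. Move any close array beyond 6 kb before reporting few partners.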